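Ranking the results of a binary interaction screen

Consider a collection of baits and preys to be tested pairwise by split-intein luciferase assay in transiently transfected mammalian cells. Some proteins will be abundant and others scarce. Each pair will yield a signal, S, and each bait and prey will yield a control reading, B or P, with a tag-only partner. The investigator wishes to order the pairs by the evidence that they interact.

Rank each pair by how far it lies above a background line fitted to non-interacting pairs. Include dozens of unlikely bait and prey combinations in the same experiment, covering the candidates' range of B × P. From these alone, estimate α and β in log S = α + β·log(B × P). Then compute log S − α − β·log(B × P) for all pairs. In base ten, a score of one denotes ten times the predicted background.

The familiar ratio S/(B × P) presumes that background is proportional to the product. In transiently transfected HEK 293T cells, however, a tenfold larger product raises background only about fivefold. The ratio therefore undervalues pairs with bright controls and sorts interactions little better than uncorrected signal. The fitted score sorts them better than either. Other cell lines may give a different slope, and division suffices where β is close to one.

Confirm that negatives omitted from the fit show no trend in score against log(B × P), and mark candidates outside the fitted range. Then follow up the highest scores first.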